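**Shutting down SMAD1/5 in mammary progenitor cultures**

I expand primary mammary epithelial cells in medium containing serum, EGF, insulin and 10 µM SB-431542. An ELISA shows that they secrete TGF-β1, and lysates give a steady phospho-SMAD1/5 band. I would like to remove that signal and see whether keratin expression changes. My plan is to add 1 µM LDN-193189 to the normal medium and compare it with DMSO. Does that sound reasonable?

**Best answer**

It does. Secreted TGF-β would matter if TGFBR1 were free to respond to it. Under those conditions LDN-193189 removes only part of the SMAD1/5 phosphorylation, perhaps because TGFBR1 can act on SMAD1/5 docked at drug-bound ACVR1. Your medium, however, already contains 10 µM SB-431542, which shuts down both SMAD arms of TGF-β signaling. The band you see most likely comes from BMPs supplied by the serum or the cells, and LDN-193189 is the standard tool for that.

Here is how I would proceed.

First, seed matched cultures in your complete medium, leaving its recipe unchanged. Give half of them 1 µM LDN-193189 and the others an equal volume of DMSO.

Second, set up two extra wells that receive BMP4 for an hour, one pretreated with LDN-193189 and one with DMSO. These show that the antibody detects an induced signal and that your stock blocks it.

Third, harvest some of the main cultures after a few hours, allowing the existing phosphorylation to turn over. Probe for phospho-SMAD1/5, total SMAD1 and a loading control. Subtract the blot background, normalize each lane, and divide the treated value by the DMSO value. You should expect the band to fall close to background.

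Fourth, carry the remaining cultures through to your keratin measurement, renewing the drug at every feed. Repeat the blot at the end to make sure suppression lasted. Lower ID1 or ID3 RNA provides a useful additional check.

Finally, record cell number and viability, since crowding and stress can alter keratin expression, and repeat the experiment with independent cell preparations.

A reproducible change would support a role for BMP receptor signaling in keratin expression under your culture conditions. Because kinase inhibitors have other targets, it is worth confirming an important result with DMH1 or by removing SMAD1 and SMAD5 genetically.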